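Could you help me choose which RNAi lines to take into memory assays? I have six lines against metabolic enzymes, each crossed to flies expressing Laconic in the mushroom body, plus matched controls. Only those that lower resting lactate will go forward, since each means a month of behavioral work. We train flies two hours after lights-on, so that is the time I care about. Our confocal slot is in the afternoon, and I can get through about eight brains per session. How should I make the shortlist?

The usual approach is to image live, but that would select lines on a few afternoon brains when your question concerns the morning. Relative differences in Laconic signal remain detectable after brief cold fixation, so collect at training time and image in your slot.

1. Dissect in PBS two hours after lights-on, including controls in every batch and keeping delays short and equal.
2. Fix everything for 35 minutes in ice-cold 4% paraformaldehyde, rinse, and mount in one medium.
3. Excite near 458 nm, unmix the background, and calculate YFP/CFP for each lobe, using one value per brain.
4. Shortlist lines whose ratio exceeds their control's. Binding reduces FRET, so a higher ratio means less lactate.

Before rejecting any line, bathe fresh brains in 40 mM lactate or PBS and process them identically. Lactate must lower the ratio, and that shift, set against the scatter, guides sample size. The evidence for fixation is limited and any loss of signal is unquantified, so treat weak negatives as unresolved. Ldh knockdown should raise the γ lobe ratio and makes a useful benchmark.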